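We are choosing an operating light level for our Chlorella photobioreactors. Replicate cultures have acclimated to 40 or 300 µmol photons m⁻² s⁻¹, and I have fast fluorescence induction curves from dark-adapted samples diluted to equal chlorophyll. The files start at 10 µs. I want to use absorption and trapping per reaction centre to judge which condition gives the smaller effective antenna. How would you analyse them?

Most people would rank the cultures by the ABS/RC that the instrument prints. That number treats photosystems as isolated. Excitation sharing slows the first part of the rise, so a better-connected culture can appear to have the smaller antenna even when it does not. Light acclimation may have changed exactly this property.

1. Extract F50, F100 and F300 (times in µs), FJ (2 ms) and the peak Fm for every sample.
2. Compute VJ = (FJ−F50)/(Fm−F50), TR/RC = 4(F300−F50)/(FJ−F50) and ABS/RC = (TR/RC)/(1−F50/Fm).
3. Find the actual early rise, W = (F100−F50)/(FJ−F50), and the unconnected expectation, WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5).
4. Calculate the curvature, C = (WE−W)/[VJ×W×(1−WE)], and scale both fluxes by that sample's 1 + C.
5. Test the light effect with and without scaling, and present both results.

Dilute suspensions can be noisy, so examine any curve giving negative or extreme C. This correction is a model estimate with limited support from leaves. If your ranking changes, label it model-dependent and check it against chlorophyll content and carbon fixation per absorbed photon before choosing.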